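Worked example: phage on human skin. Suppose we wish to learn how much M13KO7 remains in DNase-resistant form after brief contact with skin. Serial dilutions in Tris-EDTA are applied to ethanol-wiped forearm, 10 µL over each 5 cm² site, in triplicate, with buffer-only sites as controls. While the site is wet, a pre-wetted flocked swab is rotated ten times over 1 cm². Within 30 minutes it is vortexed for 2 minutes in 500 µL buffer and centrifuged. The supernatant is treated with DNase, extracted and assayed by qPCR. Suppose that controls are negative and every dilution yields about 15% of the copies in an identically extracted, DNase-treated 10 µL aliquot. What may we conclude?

Start by comparing the area dosed with the area sampled. You spread 10 µL over 5 cm² but swab only 1 cm², which holds about 2 µL if coverage is even. Your reference contains the full 10 µL, so perfect survival and collection would give about 20%. Your 15% is therefore roughly 75% of what was available.

Could the swab leave much of the phage behind? On that accounting, collection, elution and loss of DNase protection together cost only about a quarter. Saturation is also unlikely, since a limited number of binding sites on skin or swab would make recovery change with dose, whereas yours stays constant.

The remaining uncertainty is liquid movement. The film is only about 20 µm thick, and a flocked swab can hold tens of microlitres, so it could draw in liquid from outside the square. Pre-wetting reduces that tendency, and such a thin film drains slowly and dries within minutes, but beading or wicking could still shift the effective area. Sampling 1.5 cm², for example, would make the recovery 50%.

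You can conclude that DNase-resistant phage DNA is recovered proportionally across the tested range, at about 75% of the nominal amount in the swabbed area, assuming equivalent fractions were extracted. Most of it probably remains protected after brief contact, and the result does not show an 85% loss. It also does not measure infectivity. To firm up the figure, dose a defined area, swab all of it, and compare with phage spiked directly onto a swab.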